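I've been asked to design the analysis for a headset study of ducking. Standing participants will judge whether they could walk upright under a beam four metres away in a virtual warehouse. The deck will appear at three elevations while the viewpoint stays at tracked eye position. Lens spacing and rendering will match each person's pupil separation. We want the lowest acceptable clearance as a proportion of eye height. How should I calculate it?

Most people would first worry about a mismatched stereo baseline distorting scale, but that is being fitted individually.

I'm less sure of the divisor, which the equipment can supply but which is supposed to represent something perceived. People needn't place a reference where geometry places it, and a manipulation can shift their placement. Normalising by the equipment's number then mixes that shift into the result.

The tempting number here is tracked height minus deck elevation. With rooms shown on screens, perceived eye level can fall well away from the vanishing point and rise with the depicted floor, for reasons unknown. For beams in a headset, I can only suspect the same. If it happens, I would subtract more height than people feel they have lost, get larger ratios on the higher decks, and perhaps wrongly decide that clearance isn't scaled to eye height.

So I'll measure subjective eye height for every participant at every elevation. After the beam trials, they will stand as before and move a thin horizontal line, drawn at the beam's distance, to their apparent eye level. I'll fix the clearance, shuffle the scenes and average eight settings each, four starting above and four below. A blank field will check for biases unrelated to the warehouse. The line's height above the current deck gives my second divisor, which should match the geometric one if my suspicion is unfounded. I'll report both ratios, with confidence intervals on their within-person changes.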